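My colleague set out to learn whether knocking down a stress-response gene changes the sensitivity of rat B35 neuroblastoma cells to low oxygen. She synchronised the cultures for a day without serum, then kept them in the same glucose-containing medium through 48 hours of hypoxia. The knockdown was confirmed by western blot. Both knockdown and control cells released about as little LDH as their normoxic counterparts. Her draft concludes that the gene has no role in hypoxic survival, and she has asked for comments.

The conclusion is premature, because the controls were never injured. Synchronisation is the first suspect. Serum-starved neuroblastoma cells can largely escape hypoxic damage while glucose lasts, probably because reduced translation brings ATP use within the reach of glycolysis. Extra replicates would not supply the missing stress.

She should omit synchronisation and move growing cells straight into complete medium with 10% fetal calf serum, pre-equilibrated for about 15 hours in 95% N₂/5% CO₂.

Whether B35 behaves this way needs checking. The effect is established in just one human line, and other results are mixed, including the reverse response in some non-neuronal tumours. I would test control cells with and without serum, hypoxic and normoxic, for one, two and three days, then compare knockdowns at an intermediate level of damage.

Release should be calculated as 100 × (sample − blank)/(maximum − blank). Matching cell-free medium corrects for serum LDH, and each group needs its own Triton maximum.

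Finally, 5 µg/mL cycloheximide should demonstrate that rescue is detectable. If the knockdown also protects, she should measure protein synthesis before proposing a specific survival pathway.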